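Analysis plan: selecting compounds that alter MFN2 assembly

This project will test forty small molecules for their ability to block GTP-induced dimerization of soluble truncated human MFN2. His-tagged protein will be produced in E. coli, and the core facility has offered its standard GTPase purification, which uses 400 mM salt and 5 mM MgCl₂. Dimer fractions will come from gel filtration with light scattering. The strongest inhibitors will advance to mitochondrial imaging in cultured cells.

Starting material. Hit selection depends above all on beginning with unoccupied monomer. The facility's default would supply mostly ready-made dimers bearing host nucleotide, so a true blocker of assembly could appear inactive. We will therefore specify 1 M NaCl from lysis through Ni-NTA elution and 800 mM NaCl for overnight dialysis, all without magnesium. KCl (150 mM) and MgCl₂ (5 mM) will first appear during final gel filtration.

Batch acceptance. Data will count only from lots that measure roughly 50 kDa untreated and release no detectable GDP or GTP on denaturation, as judged by ion-pair HPLC. Mass alone is insufficient because GDP-bound monomers exist. Failing lots will receive longer high-salt washing and dialysis. That remedy is untested, so both checks will be repeated.

Scoring. Protein at 50 µM will receive compound or vehicle, followed by 500 µM GTP for two hours at room temperature. Induced assembly is the dimer fraction with GTP minus the matched fraction without it. Compounds will be ranked by inhibition, calculated as 1 − (induced assembly with compound ÷ induced assembly with vehicle).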